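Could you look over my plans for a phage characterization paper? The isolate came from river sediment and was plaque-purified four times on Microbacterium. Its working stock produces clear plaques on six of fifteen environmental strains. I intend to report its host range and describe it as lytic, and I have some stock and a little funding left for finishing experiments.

A plaque shows that something replicated, without revealing what it was. Even four purifications can leave unrelated phages in one stock, which will then plaque on the hosts of either. A lytic member could also hide a temperate one. Nobody can give you reliable odds for this, so spend the money checking your working stock.

Sequence it first and build a de novo assembly. Account for each well-covered contig, check reads across doubtful joins, and look for mixed bases that could indicate close relatives. Then measure heads and entire tails on many intact particles by electron microscopy. Measuring only contracted sheaths can create a false second group.

If two genomes accompany two particle types, find their tape measure genes. The ratio of gene lengths should roughly equal the ratio of tail lengths, giving a provisional match when the tails differ well beyond their scatter.

Finally, test plaques from all six hosts by genome-specific PCR alongside uninfected lawns. One genome, one particle type and matching plaques support a single phage's host range, although rare contaminants can be missed. Otherwise, separate, verify and retest the members before assigning hosts or lifestyle.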